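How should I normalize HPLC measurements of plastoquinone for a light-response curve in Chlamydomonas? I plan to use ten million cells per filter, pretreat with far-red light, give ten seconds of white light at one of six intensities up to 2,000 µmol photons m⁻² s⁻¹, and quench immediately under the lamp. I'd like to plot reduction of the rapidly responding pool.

Your extract contains both responsive and stored material, so any scale depends on the stored part contributing no more in the samples than in the references. That can fail when a treatment runs longer than its calibration. After five minutes of moderate light, Chlamydomonas can exceed the saturating-light reference, probably because stored plastoquinone has had time to exchange.

Your exposures offer no such extra time. At ten seconds, they are all shorter than the standard reference, and none is brighter.

Use the ordinary two-point scale. Take F_ox after ten minutes of far-red light at 50 µmol m⁻² s⁻¹, and F_red after 30 seconds of white light at 2,000. For each extract, F is the plastoquinol signal divided by that after 5 mM NaBH₄. Plot 100 × (F − F_ox)/(F_red − F_ox) against intensity.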